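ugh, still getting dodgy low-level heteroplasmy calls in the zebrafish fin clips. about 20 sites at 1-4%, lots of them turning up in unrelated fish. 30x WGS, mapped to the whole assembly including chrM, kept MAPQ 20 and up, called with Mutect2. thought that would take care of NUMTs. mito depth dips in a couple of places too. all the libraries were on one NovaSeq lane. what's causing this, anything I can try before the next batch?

Probably still NUMTs. Copies missing from the reference map confidently to chrM, so MAPQ won't remove them.

1. Check whether alt reads share linked variants, nuclear mates or clipped ends. Alt depth around 15 to 30, regardless of mito depth, also suggests NUMTs. Mask those sites.
2. If the alleles match lane-mates' homoplasmic variants, suspect index hopping or contamination, and use unique dual indexes.
3. Strand-biased or homopolymer calls suggest artefacts. Use Mutect2's --mitochondria-mode, then FilterMutectCalls.

The dips are probably reference NUMTs taking real mito reads, which inflates alt fractions. See whether they fill in without the MAPQ filter, or on mapping to chrM alone. Dips at the ends need a shifted reference.

Before the next batch, sequence overlapping long-range mito amplicons from a few of these fish. Real heteroplasmies should persist.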